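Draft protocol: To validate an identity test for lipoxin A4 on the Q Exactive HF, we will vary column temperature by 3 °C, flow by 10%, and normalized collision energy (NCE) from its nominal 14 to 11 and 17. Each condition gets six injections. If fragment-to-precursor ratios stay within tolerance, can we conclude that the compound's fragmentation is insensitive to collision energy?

Comments: A robustness test assumes that the disturbance entered is the disturbance delivered. Near the limit of an adjustment this may be untrue, and the test then passes because nothing was challenged.

All three energy settings here lie close to the minimum of 10. They may amount to eighteen injections under one condition, so a pass could credit the molecule with a tolerance that it lacks. A laboratory using another instrument might then find quite different ratios.

On the HF, lipid mediator breakdown curves are often level until roughly NCE 18. The applied energy may bottom out, although the cause has not been settled. A pass would support only those settings on this instrument. To measure energy sensitivity, revise as follows.

1. Acquire replicate scans at 10, 18 and 20. Look lower for the edge if the first two disagree, and higher if all agree.
2. With an edge near 18, keep 10 as the sole interior point and run 18, 20, 22, 24, 27, 32 and 40.
3. Fit each ion without the point at 10, and quote sensitivity only above the edge.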